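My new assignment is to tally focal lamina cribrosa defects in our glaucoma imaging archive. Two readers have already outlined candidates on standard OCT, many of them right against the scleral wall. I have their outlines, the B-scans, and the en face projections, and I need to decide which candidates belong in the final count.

Both readers could agree on the same illusion. Birefringent sclera changes light's polarization, leaving a false border gap in either viewing plane. What matters is whether that gap outlasts polarization-independent reconstruction.

I'll request polarization-diversity scans, with reference powers matched, and find each candidate in |E1 + E2|², where E1 and E2 are the complex channel signals. Then I'll check the matching |E1|² + |E2|² slice, counting only persistent gaps that shadows cannot explain. Any border candidate I can't retest gets listed separately as suspected, with birefringence artifact not ruled out.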